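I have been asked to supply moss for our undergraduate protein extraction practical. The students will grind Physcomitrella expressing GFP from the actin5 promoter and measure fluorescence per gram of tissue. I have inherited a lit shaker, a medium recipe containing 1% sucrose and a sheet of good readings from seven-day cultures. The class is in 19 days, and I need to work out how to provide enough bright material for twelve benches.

Those readings reflect the GFP that had accumulated in the tissue by day 7, so they cannot tell me what will remain on day 19. With 1% sucrose, actin5-driven product can hold up for a week and then all but vanish. Switching to glucose risks a similar loss with no worthwhile gain in tissue.

I will therefore grow the class material under lights in sugar-free Knop with microelements and 1 g/L MES, pH 5.5, starting near 100 mg dry weight per litre. Three flasks will stay untreated, and three will receive 10 µM 1-naphthaleneacetic acid on day 3. Seeing caulonema will settle nothing, since both helpful auxin and harmful sugar induce it.

Twice weekly until the class, I will measure fresh weight, nitrate and extract fluorescence. Fluorescence per gram times grams harvested will identify the best condition, and I can freeze tissue if it peaks early.

The sugar effect is known from only one line and protein, so three extra flasks on the inherited recipe will show whether ours shares it.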